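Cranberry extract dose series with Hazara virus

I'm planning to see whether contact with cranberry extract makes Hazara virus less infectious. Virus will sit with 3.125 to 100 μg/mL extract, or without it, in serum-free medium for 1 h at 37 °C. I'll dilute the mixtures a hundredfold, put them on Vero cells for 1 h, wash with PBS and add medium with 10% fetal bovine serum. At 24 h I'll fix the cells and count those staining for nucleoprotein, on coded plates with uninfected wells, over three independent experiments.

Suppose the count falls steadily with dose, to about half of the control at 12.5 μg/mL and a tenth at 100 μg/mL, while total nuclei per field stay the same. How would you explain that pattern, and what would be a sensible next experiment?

I start with what this incubate-and-dilute method assumes. It suits soluble agents that stop acting when diluted, and virions that remain separate particles. Here the cells see at most 1 μg/mL extract for an hour, and only 0.125 μg/mL at the half-effect dose, so carryover would need remarkable potency to explain the curve.

Could I be seeing reduced replication or protein synthesis, since nucleoprotein at 24 hours depends on both? That would require those traces to keep acting after washing and adding serum, which seems unlikely. Unchanged nuclei also argue against cell loss.

I am less sure that the particles stay separate. Cranberry proanthocyanidins bind and cross-link proteins, especially without serum, so they could clump virions as well as coat their glycoproteins. Clumping could contribute substantially, but it would still be a direct effect on the virus.

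I would therefore explain the pattern as extract acting on virions and reducing their infectivity, half-maximally near 12.5 μg/mL, most likely by impairing attachment or entry. Next I would bind treated and untreated virus to cells at 4 °C, wash, and measure bound viral RNA, with parallel wells warmed to assess internalization. I would include extract added only after dilution to check carryover, and particle sizing to check clumping.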